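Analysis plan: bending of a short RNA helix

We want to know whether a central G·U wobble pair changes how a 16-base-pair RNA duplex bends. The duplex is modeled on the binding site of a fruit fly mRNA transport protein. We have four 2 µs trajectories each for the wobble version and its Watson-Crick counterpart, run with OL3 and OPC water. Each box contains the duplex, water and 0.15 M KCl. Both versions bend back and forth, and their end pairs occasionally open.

The existing trajectories will be analyzed as they stand. Motion can reflect solvent-induced damage when polarizable O3P water disorganizes a bound protein, or when long runs in OPC loosen a protein-RNA interface or an intricate RNA fold. Such systems warrant matched runs in SPC/E. Our boxes hold a plain helix with no protein or tertiary contacts, and simple RNAs are little affected by OPC, so no second solvent is planned.

1. We will discard the initial relaxation and confirm that the interior stays paired.
2. We will omit two pairs at each end, where occasional fraying is normal.
3. We will calculate the helical axis bend for every frame, along with twist and roll at the central steps.
4. We will average within each trajectory and take the standard error as the standard deviation of the four means divided by two.
5. We will compare the first and second halves of each run to assess convergence.

The result will be the difference in mean bend, with a 95% confidence interval, interpreted as the predicted effect of the wobble pair.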